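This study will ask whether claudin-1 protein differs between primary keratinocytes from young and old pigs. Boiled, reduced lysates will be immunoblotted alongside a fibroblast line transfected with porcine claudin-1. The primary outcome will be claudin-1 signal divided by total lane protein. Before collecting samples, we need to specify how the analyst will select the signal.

A quick measurement level with the fibroblast band could report background as claudin-1, or score expressing cultures as negative. Endogenous claudins can migrate far above transfected ones, so we will establish the position in the keratinocytes themselves.

Membranes will remain uncut and be imaged over roughly 15 to 250 kDa. Keratinocytes carrying either of two independent claudin-1 shRNAs will be compared with non-silencing controls of matching confluence and differentiation. The analyst will use the band depleted by both shRNAs for the age comparison, regardless of its apparent mass.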